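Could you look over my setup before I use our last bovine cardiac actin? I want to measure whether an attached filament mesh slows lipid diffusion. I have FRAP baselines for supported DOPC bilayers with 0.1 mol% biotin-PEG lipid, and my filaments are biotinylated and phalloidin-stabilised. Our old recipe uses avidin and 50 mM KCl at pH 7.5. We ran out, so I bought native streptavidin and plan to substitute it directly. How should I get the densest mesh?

Raise the loading KCl to 0.5–1 M when you make that substitution. Your old recipe suited avidin, whose positive charge attracts actin at 50 mM and whose capture becomes poor at 1 M. Native streptavidin has a pI near 5 and repels actin, so it needs salt to let the filaments approach. Neutravidin would work in either buffer.

First saturate the membrane with streptavidin and remove the excess. Deliver actin at 10–100 nM with a cut tip, leaving each dose for ten minutes, until further doses add nothing. If widefield shows filaments floating over open membrane, raise the salt within that range before spending more protein. Rinse with five to ten chamber volumes of loading buffer.

In parallel, load a bilayer whose streptavidin has been blocked with biotin. It should stay nearly empty, and neither high salt nor dense coverage replaces that check.

Finally, return to the buffer used for your FRAP baselines and confirm by TIRF that the mesh stays down. The salt recommendations are largely qualitative, so try one small chamber first.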